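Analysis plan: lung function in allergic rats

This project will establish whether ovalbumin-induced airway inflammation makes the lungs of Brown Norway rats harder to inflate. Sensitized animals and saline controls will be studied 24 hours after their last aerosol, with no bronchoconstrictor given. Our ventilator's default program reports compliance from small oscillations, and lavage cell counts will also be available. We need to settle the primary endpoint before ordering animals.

The endpoint will be full-range compliance from degassed lungs. In mite-exposed mice, this falls by roughly a third while oscillometry and partial loops barely change. That pattern may not transfer to rats given ovalbumin, so a pilot will compare all three maneuvers, verify settings, and determine group size.

As the terminal procedure, deeply anesthetized rats will receive pure oxygen and then airway occlusion, about five minutes each. We will inflate slowly to 40 cmH₂O, deflate to −10, and fit the deflation slope around 3–7 cmH₂O. Unchanged default readings will not count as evidence of normal compliance.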